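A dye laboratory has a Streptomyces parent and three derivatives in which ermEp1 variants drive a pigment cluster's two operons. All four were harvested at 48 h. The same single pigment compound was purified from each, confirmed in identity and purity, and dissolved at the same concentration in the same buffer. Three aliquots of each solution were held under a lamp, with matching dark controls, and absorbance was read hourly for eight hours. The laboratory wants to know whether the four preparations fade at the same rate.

Compare the slopes of log absorbance against time under the lamp. The reason follows from how the readings arise.

In a culture, the amount of pigment is everything made up to harvest, minus what was lost. Replacing native promoters can shift production later and extend it by days, so ranking these strains by yield would require a production curve for each. Here the measured material is one purified compound at a matched concentration. No cells remain and the production rate is zero, so promoter timing has no term in the calculation. Ordinary decay analysis applies.

1. Subtract the buffer blank from each reading. Within the instrument's linear range, A = εlc, where ε is the absorption coefficient, l is the path length and c is the concentration. Provided the breakdown products do not absorb at this wavelength, A(t)/A(0) is the fraction of pigment remaining.

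2. Write down the loss. If steady illumination of a dilute solution removes a constant fraction per unit time, then dc/dt = −kc. Integration gives c(t) = c(0) exp(−kt), and therefore ln A(t) = ln A(0) − kt.

3. Fit that line separately for each aliquot, and take k as the negative of its slope. Inspect the residuals. If they curve systematically, compare the fraction remaining after a fixed exposure instead.

4. Fit the dark controls in the same way. Independent first-order losses add, so the rate due to light is k(lamp) − k(dark), provided the temperatures match. The observed half-life under the lamp is ln 2 / k(lamp).

5. Report each preparation's mean rate and its difference from the parent preparation, with a confidence interval. Call them equivalent if that interval lies within a tolerance chosen beforehand.

The aliquots measure assay precision for these four preparations, and the material harvested at 48 h is suitable for comparing them.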